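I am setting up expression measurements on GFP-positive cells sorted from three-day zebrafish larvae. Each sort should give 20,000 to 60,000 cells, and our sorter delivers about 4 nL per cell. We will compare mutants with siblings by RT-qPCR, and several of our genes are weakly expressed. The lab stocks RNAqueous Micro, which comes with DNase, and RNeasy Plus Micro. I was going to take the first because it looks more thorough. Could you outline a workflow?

Use RNeasy Plus Micro. At low input, its gDNA Eliminator column alone removes nearly all genomic DNA. The RNAqueous DNase can leave more, and some may survive a second digest. That DNA amplifies alongside cDNA and can inflate your weak genes. Yields are comparable, although RNAqueous may keep mRNA slightly more intact.

1. Sort directly into lysis buffer to protect the RNA and avoid pelleting losses. The maximum cell number is buffer volume divided by volume per cell, so 350 µL takes 87,500 of your cells. Above that, add buffer.

2. At your real cell number, make about five extractions with the DNA removal step and five without. Split each eluate and treat half with a heat-labile, double-strand-specific DNase such as Heat&Run, which needs no cleanup.

3. Run qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. Assay a reference gene with primers that amplify genomic DNA, and also a multicopy repeat. The repeat matters most, because its abundance exposes residue that an ordinary gene misses.

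4. Within each assay, estimate the fraction of DNA remaining as 2^(Cq untreated − Cq treated).

5. If only the repeat gives a weak signal, you have traces and further digestion is optional. If the reference gene also amplifies, add the extra digest and retest. Should you use RNAqueous, plan on that digest and still check afterward.

6. Measure yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. That score mostly reflects ribosomal RNA, so also assay both ends of one transcript in oligo-dT-primed cDNA. Look for Cq(5′) − Cq(3′) of about one cycle or less, depending on the assay.

The kit preference rests on limited evidence from whole embryos, so let your pilot settle it for sorted cells. Repeat the pilot if tissue or input changes, since larger samples may saturate the column.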